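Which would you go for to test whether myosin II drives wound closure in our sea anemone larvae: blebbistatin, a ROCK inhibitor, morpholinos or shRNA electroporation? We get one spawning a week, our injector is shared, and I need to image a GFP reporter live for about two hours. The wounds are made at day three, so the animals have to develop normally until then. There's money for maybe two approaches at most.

I'd buy para-aminoblebbistatin and the ROCK inhibitor Y-27632. Both can be added on day three, leave development untouched and need no injector.

- Para-aminoblebbistatin is your direct test. Ordinary blebbistatin is inactivated and becomes phototoxic under GFP excitation. Pilot 10 to 100 µM, starting 30 to 60 minutes before wounding, with matched DMSO controls.
- Y-27632, piloted at 10 to 50 µM, gives independent support, although ROCK has other targets.

Morpholinos and shRNA act from the egg onwards, so they risk disrupting cytokinesis and gastrulation. Electroporated shRNA is the better fallback if neither drug penetrates.

Split each spawning across all conditions, match wound sizes, and include a washout to show recovery. Loss of muscle contraction is a handy sign of drug entry, but cilia keep beating, so immobilise the larvae in low-melt agarose.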